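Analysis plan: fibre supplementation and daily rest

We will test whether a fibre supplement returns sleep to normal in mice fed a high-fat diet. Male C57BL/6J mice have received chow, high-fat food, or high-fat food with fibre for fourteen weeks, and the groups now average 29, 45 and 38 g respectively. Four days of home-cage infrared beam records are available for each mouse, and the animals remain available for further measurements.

The sleep endpoint will be EEG/EMG minutes per mouse in each light phase, with weights monitored to confirm that recording preserves normal gain. We will not convert beam inactivity into sleep. Whether the threshold is 20, 30, 40 or 50 seconds, that conversion can conceal obesity's excess sleep, so even an ineffective supplement could appear to leave mice sleeping normally.

Beam counts will be reported as locomotor activity, by phase and in two-hour bins. Restored activity will not count as restored sleep, since diet can affect the two separately.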